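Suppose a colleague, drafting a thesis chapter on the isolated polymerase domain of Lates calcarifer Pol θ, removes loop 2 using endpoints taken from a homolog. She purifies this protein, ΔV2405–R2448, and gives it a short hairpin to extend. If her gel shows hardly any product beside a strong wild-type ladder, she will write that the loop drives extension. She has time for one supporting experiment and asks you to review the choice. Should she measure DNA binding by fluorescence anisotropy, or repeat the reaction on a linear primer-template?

A gel like that arises because the deletion takes away two things at once: the disordered loop body and R2448, an arginine at the hinge that contacts the primer. In this enzyme, losing the arginine causes the hairpin defect, and the body is dispensable. The side chain may align the primer, although its removal could also strain the hinge.

Neither proposed experiment would reveal this. The impaired enzyme can bind DNA normally, so anisotropy could leave her more confident in the wrong claim. A linear substrate would meet the same protein, still missing both parts. Her time is better spent on two more purifications.

She should first mark her endpoints on a substrate-bound structure, or look for conserved edge residues in an alignment if she has no suitable structure. Next she should make the add-back ΔV2405–M2447, which differs from her protein only by the arginine, and the interior deletion ΔP2402–P2441, which spares the hinges.

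She should then titrate all three deletions and wild type over 0.5–500 nM enzyme. Each reaction contains 1 μM hairpin with a poly-dT template, 100 μM dATP and 5 mM MgCl2, and runs for 5 minutes at 37°C. Both new constructs retain roughly wild-type activity, though this endpoint assay could miss modest changes in rate or processivity. If she later wants to confirm the side chain's importance without shortening the protein, R2448A with the loop intact substantially lowers synthesis.

Her own gels should govern the wording. Partial rescue would mean that both boundary and body may contribute. No rescue would call for a folding check and a smaller interior deletion. She could credit the body if hinge-sparing deletions and point mutations within it both impaired a folded enzyme.

With the expected full rescue, she should write that hairpin extension depends on the boundary arginine and does not need the loop body, making no claim about lesion bypass or end joining.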